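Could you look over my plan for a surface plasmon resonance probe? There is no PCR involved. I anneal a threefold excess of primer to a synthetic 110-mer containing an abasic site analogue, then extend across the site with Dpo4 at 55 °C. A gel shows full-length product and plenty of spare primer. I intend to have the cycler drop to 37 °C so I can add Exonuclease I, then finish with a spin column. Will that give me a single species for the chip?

It may not. Your spare primer molecules can pair with each other on cooling, and Dpo4 can extend them into duplex dimers that escape both Exonuclease I and your final column. Don't rely on digestion being faster.

Insert a column immediately after extension to take away Dpo4 and dNTPs, since a quick heat step won't inactivate this polymerase. Restore 1X ThermoPol, digest, and purify again. Direct addition requires undetectable primer, which your excess rules out. Evidence here is thin, so inspect native and denaturing gels for short bands that appear during digestion.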